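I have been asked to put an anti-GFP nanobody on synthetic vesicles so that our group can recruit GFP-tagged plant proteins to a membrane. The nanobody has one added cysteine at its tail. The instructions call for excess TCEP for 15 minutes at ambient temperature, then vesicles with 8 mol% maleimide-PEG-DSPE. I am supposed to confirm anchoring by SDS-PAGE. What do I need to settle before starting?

Fifteen warm minutes before that much maleimide catches my eye. That pairing gives another nanobody an unexpectedly heavy conjugate, presumably because its buried disulfide opens and gains extra lipids. Unmeasured bands from one protein cannot predict mine, so I will test it.

I will try 200-fold molar TCEP for 5 minutes at room temperature, desalt, and use 4 mol% each of maleimide- and methoxy-PEG-DSPE. My gel will also carry free protein and a 15-minute sample coupled to identical vesicles. If longer reduction raises the heavy fraction, I will take the mildest treatment that anchors well.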